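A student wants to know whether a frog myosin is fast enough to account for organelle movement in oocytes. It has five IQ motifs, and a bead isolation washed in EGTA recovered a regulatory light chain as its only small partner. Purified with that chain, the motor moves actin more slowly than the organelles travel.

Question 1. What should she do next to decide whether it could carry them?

She should titrate calmodulin, from 0 to 10 µM, into EGTA gliding assays, also varying regulatory chain alone and with it. Rescue would suggest that vacancies limited the speed.

Question 2. Why test a protein she never recovered?

Washing selects tight binders and can erase calmodulin even where it normally occupies most motifs. Parallel isolations in 1 mM calcium and 1 mM EGTA may expose it.

Question 3. Why not simply add more regulatory chain?

An excess can slow gliding, probably through competition. If so, she should only coexpress it, and compare speeds using saturating calmodulin.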